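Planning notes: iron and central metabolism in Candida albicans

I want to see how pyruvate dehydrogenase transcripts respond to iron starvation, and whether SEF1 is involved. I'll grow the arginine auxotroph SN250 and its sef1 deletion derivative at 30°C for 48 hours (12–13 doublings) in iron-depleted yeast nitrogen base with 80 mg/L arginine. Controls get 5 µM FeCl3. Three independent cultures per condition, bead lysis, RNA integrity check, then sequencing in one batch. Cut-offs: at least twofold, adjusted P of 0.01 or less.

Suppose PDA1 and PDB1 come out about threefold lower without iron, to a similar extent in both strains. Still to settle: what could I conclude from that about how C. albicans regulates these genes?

Each strain is compared with its own iron-supplemented control, so the engineered background is held constant. For the response to be peculiar to SN250, its markers would have to alter iron regulation of central metabolism substantially. That is unlikely with arginine supplied, and 80 mg/L should support roughly a few grams of dry cells per litre.

Duration matters more to the interpretation. Many doublings are useful for diluting stored iron, but by 48 hours the response includes slower growth and metabolic adaptation. Controls could also be nearing stationary phase, which harvest density and residual glucose would reveal. However, exhausted controls would more plausibly have reduced pyruvate dehydrogenase expression themselves, narrowing the difference, than generate a threefold excess.

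Provided the changes pass the stated cut-offs, the supported conclusion is that prolonged iron starvation lowers PDA1 and PDB1 transcript abundance about threefold, and that SEF1 is not required for this decrease under these conditions. A strain-by-iron interaction estimate would put a limit on any smaller SEF1 contribution. The result does not identify the regulator, distinguish direct iron sensing from secondary adaptation, or establish lower enzyme activity. An earlier time course and a prototrophic isolate would extend the finding to acute starvation and other backgrounds.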